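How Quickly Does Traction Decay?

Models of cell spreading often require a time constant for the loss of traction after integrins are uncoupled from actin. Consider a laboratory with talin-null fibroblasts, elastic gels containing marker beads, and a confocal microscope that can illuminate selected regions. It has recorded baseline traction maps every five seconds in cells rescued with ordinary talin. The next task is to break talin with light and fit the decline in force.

The fit reflects cell mechanics only if talin disconnects faster than traction decays. A photocleavable PhoCl or PhoCl2c insert may keep transmitting force despite intense illumination, since tension does not guarantee prompt release.

Instead, split talin-1 after residue 447 and coexpress head–mCherry–AsLOV2(V416L) with Zdk2–YPet–rod. This noncovalent joint bears talin-scale loads for minutes in darkness, and V416L rebinds slowly, limiting reconnection between pulses. Confirm rescue, image at 514 and 561 nm, and pulse repeatedly at 458 nm, starting near 3 mW/cm². A light-insensitive control should retain traction. Track rod departure, and if it is as slow as the decay, report your time constant as an upper limit.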